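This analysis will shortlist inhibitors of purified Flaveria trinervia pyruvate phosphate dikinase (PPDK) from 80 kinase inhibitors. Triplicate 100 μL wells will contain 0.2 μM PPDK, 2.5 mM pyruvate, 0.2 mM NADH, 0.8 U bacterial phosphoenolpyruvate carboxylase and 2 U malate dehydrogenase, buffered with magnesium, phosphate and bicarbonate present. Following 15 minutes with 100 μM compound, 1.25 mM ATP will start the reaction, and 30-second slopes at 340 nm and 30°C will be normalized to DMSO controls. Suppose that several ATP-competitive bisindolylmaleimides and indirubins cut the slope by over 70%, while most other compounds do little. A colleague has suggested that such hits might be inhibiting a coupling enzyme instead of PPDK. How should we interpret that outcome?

The signal passes through two coupling enzymes, so their spare capacity matters. Each well holds 20 nmol NADH, and a slope that stays linear for 30 seconds implies less than 0.04 U of PPDK activity. The carboxylase is therefore nominally in at least 20-fold excess and the dehydrogenase 50-fold. Cutting the slope by 70% would require nearly abolishing one of them, although partial inhibition could introduce a lag. Neither uses ATP, and while the dehydrogenase binds a nucleotide cofactor, such complete inhibition by two kinase inhibitor families is unlikely.

The compounds are also coloured and sparingly soluble. Their absorbance adds a constant offset, which leaves slopes intact within the reader's linear range. Aggregates formed during preincubation could sequester PPDK and might explain an individual hit at 100 μM, but clustering in two ATP-mimicking families, with most other compounds inactive, fits binding to its nucleotide site. DMSO is matched, and the compounds are too dilute to deplete millimolar magnesium.

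The hits should be shortlisted as probable PPDK inhibitors. Adding phosphoenolpyruvate to inhibited wells should restore rapid NADH oxidation, answering the colleague directly. Dose-response curves with 0.01% Triton X-100 and varied ATP would then establish potency and whether inhibition of PPDK is ATP-competitive.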